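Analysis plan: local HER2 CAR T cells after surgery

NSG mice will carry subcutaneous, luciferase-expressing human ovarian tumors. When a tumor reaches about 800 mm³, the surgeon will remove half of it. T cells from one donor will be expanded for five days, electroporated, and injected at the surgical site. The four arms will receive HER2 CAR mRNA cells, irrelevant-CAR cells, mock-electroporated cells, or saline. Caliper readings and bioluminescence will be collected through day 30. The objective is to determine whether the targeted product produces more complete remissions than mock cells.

The primary endpoint will be complete remission at day 30.

That endpoint becomes uninformative when near-total resection leaves a tiny remnant surrounded by injected human T cells, particularly unexpanded ones. Mock cells may then clear most tumors, and CAR benefit must be sought in tumor burden during days 2–8. Our operation leaves about 400 mm³ of established tumor. Mock-treated masses of that size are expected to progress, so the usual remission comparison has ample room to show a benefit.

1. Image each mouse after surgery, apply a prespecified acceptable range for residual signal, and randomize within strata of that signal.

2. Calculate the number per arm as 7.85 × [p₁(1−p₁) + p₂(1−p₂)]/(p₁−p₂)², where p₁ and p₂ are the remission rates, for 80% power at two-sided 5% significance. A target of 60% for CAR cells and a cautious allowance of 10% for mock cells give 11. Enroll 16 per arm to accommodate exact testing. These rates are design assumptions, and a transient product may fall short of the target against this much tumor.

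3. Have a blinded observer score remission, defined as no palpable mass and background bioluminescence on day 30.

4. Analyze all randomized mice. Count deaths and humane euthanasia before day 30 as failures, and record graft-versus-host disease separately from tumor progression.

5. Compare targeted and mock cells with a two-sided Fisher's exact test. Report each proportion and the difference with 95% confidence intervals.

6. If that test is significant, compare targeted and irrelevant-CAR cells in the same way. Claim antigen-specific activity only if the targeted product beats both T cell controls. The saline arm describes regrowth after surgery alone.

7. Present tumor volume and log bioluminescence over time as secondary outcomes, so that responses short of remission are also visible.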